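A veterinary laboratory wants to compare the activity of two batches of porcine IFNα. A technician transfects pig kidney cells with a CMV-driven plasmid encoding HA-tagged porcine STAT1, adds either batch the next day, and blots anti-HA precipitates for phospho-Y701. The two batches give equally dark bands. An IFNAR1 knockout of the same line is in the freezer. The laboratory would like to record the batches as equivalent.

**1. The measured STAT1 comes from a strong promoter on a transient plasmid. Why does that matter?**

Excess STAT1 can acquire Y701 phosphorylation without type I interferon signaling, so even an inactive batch might give a dark band. Precipitation retains this background because the HA-tagged protein carries it.

**2. Can we assume that this is happening in the pig cells?**

No. The evidence is limited to mouse fibroblasts, and tagged STAT1 behaves normally in some human lines, for reasons still unknown. Test parental and knockout cells with and without IFNα, including untransfected and empty-vector wells. Background that grows with STAT1 dose and survives receptor loss suggests overexpression. Background caused by empty vector and lost in the knockout suggests secreted interferon.

**3. How should the batches be compared?**

Apply a dilution series of each to untransfected cells and measure endogenous STAT1. Calculate phospho-Y701/total STAT1, divide by the untreated ratio, and compare the dose-response curves. Active material should give values well above one in parental cells and near one in the knockout.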